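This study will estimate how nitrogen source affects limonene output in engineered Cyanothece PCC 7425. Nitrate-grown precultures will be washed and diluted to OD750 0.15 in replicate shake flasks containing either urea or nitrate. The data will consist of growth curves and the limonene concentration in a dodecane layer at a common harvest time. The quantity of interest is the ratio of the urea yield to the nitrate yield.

Overlay timing will be fixed in advance. Dodecane added at inoculation has little effect on growth with nitrate but lowers growth and product recovery in dilute urea cultures, so a shared day-zero addition would exaggerate urea's disadvantage. Urea flasks will receive 20% (v/v) dodecane at 72 hours, which moderates the inhibition, and nitrate flasks will receive it immediately.

Nitrogen will be supplied as 1 mM urea or 2 mM nitrate on days 0, 4 and 8. Additional flasks without dodecane will distinguish solvent inhibition from weak growth on either medium.

The primary outcome will be the limonene concentration in the overlay multiplied by overlay volume and divided by culture volume. Yield per unit of OD750 will be secondary, because that normalization can mask lost growth. Each flask will count as one replicate.

We expect a urea-to-nitrate ratio no higher than about 0.5, a deficit that might include residual solvent inhibition. We will report the ratio with its confidence interval as a comparison of the two complete culture procedures.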